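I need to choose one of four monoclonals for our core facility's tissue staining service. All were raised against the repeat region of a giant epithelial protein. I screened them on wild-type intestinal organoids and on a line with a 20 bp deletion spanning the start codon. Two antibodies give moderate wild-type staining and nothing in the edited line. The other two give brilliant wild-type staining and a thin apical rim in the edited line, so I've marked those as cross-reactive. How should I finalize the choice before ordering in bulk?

Keep all four in the running until you have tested them on organoids lacking the transcript. You may be about to reject your two most sensitive antibodies.

Removing a start codon leaves the rest of the message available, and translation can apparently begin at a later in-frame ATG, even a distant one. Antibodies against repeats can bind each molecule many times and reveal amounts that weaker reagents miss. Your screen cannot distinguish that from cross-reactivity. Leakage of up to around a tenth of normal is plausible, but the evidence is limited to one large protein, so measure it in your own line.

1. Compare mRNA in edited and wild-type organoids by qRT-PCR. If it is normal or increased, there is a template for residual protein.
2. Find the next in-frame ATG and determine whether its product includes the repeats. Each omitted codon costs about 0.11 kDa, so a giant protein may show no visible size change.
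3. Compare the rim with the wild-type pattern. Two antibodies marking the correct surface of the correct cells favor real protein, although they could share an off-target.
4. Obtain a whole-gene deletion line. Examine the locus, since large deletions can rearrange, and establish that the RNA is gone.
5. Run each antibody on all three lines in a single session, with extra overexposed images of the apical surface. Base your purchase on this comparison. A rim that vanishes in the full deletion indicates residual target, while one that persists unchanged across replicates is background.
6. For each antibody, take unsaturated mean intensities and compute (start-codon mutant − full deletion)/(wild type − full deletion) to estimate how much protein remains.

Choose the antibody that best separates wild type from the full deletion, and confirm it on your service's tissue preparations. If you cannot get that line, record the two bright antibodies as unresolved, and list their signal above a no-primary control as possible residual protein.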